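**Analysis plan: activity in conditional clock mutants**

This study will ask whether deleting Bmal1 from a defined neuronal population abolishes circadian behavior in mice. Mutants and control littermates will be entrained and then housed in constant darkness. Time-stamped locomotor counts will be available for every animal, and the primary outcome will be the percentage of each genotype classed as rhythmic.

An early score could count as rhythmic animals that later lose the pattern. Most mice in one AVP-neuron Bmal1 knockout line lose detectable wheel rhythms after approximately 10 to 20 dark days, although weak home-cage rhythms apparently remain. Whether that gap reflects assay or cohorts and scoring is unresolved.

We will therefore record four weeks, match assay and lighting history between genotypes, and compare final-week periodograms. Since laboratories' findings conflict, we will test our line with and without wheels, reserving "behaviorally arrhythmic" for loss under both conditions.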